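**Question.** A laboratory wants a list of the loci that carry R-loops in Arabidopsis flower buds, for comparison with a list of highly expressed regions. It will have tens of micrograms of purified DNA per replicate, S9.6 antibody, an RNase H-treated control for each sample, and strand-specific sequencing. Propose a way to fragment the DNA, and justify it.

**Model answer.** S9.6 can bind things other than hybrids, but the RNase H controls will expose such signal.

The subtler issue is that a cutting method leaves its own mark on the pieces recovered, which misleads anyone who takes their ends for the ends of the structure. Restriction enzymes widen R-loop peaks and put most edges at their recognition sites. Boundary mapping therefore calls for mung bean nuclease (5 U in 100 µl, overnight at 37 °C), which cuts junctions and largely spares hybrids. S1 is no substitute, because it displaces boundaries.

This laboratory, however, will draw no conclusion from an edge. It wants loci and has ample DNA, and under those conditions restriction digestion is adequate. It should digest with a standard restriction cocktail, purify, immunoprecipitate, and list the reproducible peaks that RNase H removes.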